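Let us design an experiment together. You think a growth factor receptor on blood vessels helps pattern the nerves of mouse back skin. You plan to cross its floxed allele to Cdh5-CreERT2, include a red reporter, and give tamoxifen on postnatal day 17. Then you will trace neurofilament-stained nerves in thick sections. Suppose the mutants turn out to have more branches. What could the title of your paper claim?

It could claim that the receptor in "Cdh5-expressing cells" limits branching. You have not yet earned the word "endothelial", because in this skin your driver also recombines in perineurial cells, which form the jacket around a nerve bundle. They express Cdh5 at a lower level than vessels do. Expect them to be labeled whether you harvest in telogen or anagen.

Why might you overlook them? They make red tubes, and those tubes stain for VE-cadherin. Almost every thick bundle has such a jacket. To tell it from a vessel you need CD31, which the jacket lacks.

So your first task is to learn who loses the receptor. Sort the red cells, expecting about one in seven to be perineurial. Recognize those by the absence of Pecam1 and the presence of Krt19, Slc2a1, Itgb4 and Perp. Look for receptor expression in controls and its loss in mutants. Include any red Schwann and mural cells, since they also express a little Cdh5.

If these cells express and lose the receptor along with endothelium, you need another driver. One way to examine the jacket is Krt19-CreERT, which reaches perineurium and spares skin vessels. Give 200 µg/g tamoxifen on day 17, then count branches per labeled nerve on days 32 and 49 against controls matched for hair cycle stage. Inspect follicle shape and cycling, because follicles are targeted too. Labeling is sparse, so unchanged nerves would not clear the perineurium.

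Can a jacket really matter? Yes. Removing Alk1 with that driver lowers laminin and leaves labeled nerves thinner and more branched, possibly through loss of basement membrane. Whether Cdh5-CreERT2 deletion does likewise remains open.

Now choose your title. If the other red cells never express your receptor, or demonstrably retain it, write "endothelial". If they express and lose it, keep "Cdh5-expressing cells" until you reproduce the branching with an endothelial driver verified to spare them.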